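A little palmitic acid brightens the red glow of gold nanoclusters grown in defatted albumin. Ordinary albumin already carries such fatty acids, which probably make the clusters' environment more rigid or less polar. The apparently cleaner grade of protein therefore gives slightly less light.

Another protein, alpha-1-antitrypsin, prompts blood cells to produce a fluid that curbs an inflammatory signal. Yet equal amounts from different makers can give a clear effect or almost none, probably according to whether processing frees a thiol group. In each case, performance depends on something that the substance's name leaves open.

**Exercise**

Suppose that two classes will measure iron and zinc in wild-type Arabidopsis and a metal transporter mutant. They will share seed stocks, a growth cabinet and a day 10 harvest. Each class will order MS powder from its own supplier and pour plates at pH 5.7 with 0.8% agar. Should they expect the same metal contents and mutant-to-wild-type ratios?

**Solution**

The classes are treating two sources as one material, so any unlisted difference will show up as a difference between their plants. The powder stands where the proteins did, and citrate stands where the fatty acid or thiol did. This has to be known rather than deduced: standard MS has no citrate, but one commercial version has 50 µM.

If only one powder contains it, that class may find less iron and a zinc deficit that the other cannot see. The evidence covers just one mutant, but each class could wrongly blame the other's technique.

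Both should make baseline MS from individual salts and treat citrate as a variable, adding 0, 0.5 or 1 mL of 100 mM stock per litre at matched pH. They should grow both genotypes on each, with three or more pools of about 200 seedlings, and compare their ratios at the same citrate concentration.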